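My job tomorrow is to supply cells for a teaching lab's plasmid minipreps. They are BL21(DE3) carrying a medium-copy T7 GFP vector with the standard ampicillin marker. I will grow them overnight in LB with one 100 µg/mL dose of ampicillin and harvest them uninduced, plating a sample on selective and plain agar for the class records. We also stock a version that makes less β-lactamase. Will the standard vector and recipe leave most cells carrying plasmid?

The ampicillin will not last the night, since the standard marker makes plenty of β-lactamase. I need to decide whether that matters for this harvest.

Plasmid loss in this system follows induction. After six hours of GFP production, about half the cells lack the standard vector. The version that makes less enzyme delays that loss, and it does so just as well without ampicillin. If I were comparing induced cultures and explaining the improvement, I would have to grow both vectors with and without the drug before giving selection any credit.

These cells are harvested uninduced, though. Uninduced cultures keep the standard plasmid overnight even with no ampicillin at all. There is no loss here for a different marker to delay, and no improvement whose cause I need to explain. Extra drug-free flasks would not change what I hand to the class.

I will use the standard vector with the usual single dose, record selective colonies divided by plain colonies, and pellet the cells in the morning.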